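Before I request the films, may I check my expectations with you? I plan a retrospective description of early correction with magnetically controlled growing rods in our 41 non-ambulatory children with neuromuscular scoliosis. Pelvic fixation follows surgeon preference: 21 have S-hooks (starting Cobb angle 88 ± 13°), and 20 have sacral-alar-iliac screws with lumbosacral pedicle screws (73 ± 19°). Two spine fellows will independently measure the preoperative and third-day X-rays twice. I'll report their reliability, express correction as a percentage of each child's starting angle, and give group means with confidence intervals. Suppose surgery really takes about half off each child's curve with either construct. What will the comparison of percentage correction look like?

My first thought is that surgeon preference has left the hook group with curves 15° larger, which could distort the comparison. Halving 88° removes 44°, while halving 73° removes 36.5°, so hooks would look better in degrees corrected and worse in residual angle. Dividing by each child's starting angle removes that scaling. Severity would still matter if larger curves corrected proportionally less, but your supposition is that they all roughly halve.

I also wonder about measurement error. Roughly 5° on each film shifts an individual's correction by about seven percentage points, slightly more for smaller curves. Averaging the readings, and then about 20 children, leaves too little to create a substantial group difference.

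I therefore expect both means to be near 50%, with widely overlapping confidence intervals and a difference near zero. If the between-child standard deviation is roughly 15 points, each 95% interval will extend about seven points either way, and that for the difference about nine or ten. I would request the films and report starting and residual angles alongside the percentages, describing similar early proportional correction without claiming that the constructs are proven equivalent.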